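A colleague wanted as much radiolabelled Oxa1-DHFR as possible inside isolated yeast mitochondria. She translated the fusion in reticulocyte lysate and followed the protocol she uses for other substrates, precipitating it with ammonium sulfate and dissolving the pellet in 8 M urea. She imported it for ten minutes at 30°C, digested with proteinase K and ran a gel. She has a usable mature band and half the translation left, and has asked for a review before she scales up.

She should try the remaining half untreated before scaling up. Urea unfolds DHFR, but with a strong presequence like Oxa1's, precipitation and denaturation can lower import. They probably remove helpful lysate factors, such as the co-chaperone TOMM34, which binds this presequence, limits aggregation and promotes import partly through Tom70. A usable band cannot tell her how much she has lost.

She should leave the precursor in undiluted lysate, since it aggregates within minutes when heavily diluted in warm buffer alone. She should prewarm 50 µg of mitochondria for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH, add the lysate last and mix at once. Tenfold dilution into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4, ends the pulse.

To confirm the choice, she can import equal shares of one translation, untreated and denatured, and digest with 100 µg/ml proteinase K for 30 minutes on ice. A control without membrane potential will reveal folded DHFR surviving outside. She should adopt whichever preparation gives more absolute protected signal.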